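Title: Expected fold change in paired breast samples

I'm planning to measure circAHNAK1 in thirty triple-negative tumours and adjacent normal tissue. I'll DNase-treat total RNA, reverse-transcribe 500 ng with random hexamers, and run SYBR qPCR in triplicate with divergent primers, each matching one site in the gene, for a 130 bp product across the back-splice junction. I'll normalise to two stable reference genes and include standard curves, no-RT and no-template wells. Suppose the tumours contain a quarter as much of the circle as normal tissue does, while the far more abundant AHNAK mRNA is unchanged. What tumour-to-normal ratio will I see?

Divergent primers point away from each other on a linear transcript. Back-splicing joins the downstream end of the circularised sequence to its upstream start, so on cDNA copied across that junction they face each other and amplify exponentially. Random hexamers prime the circle without needing a poly(A) tail.

Could the much more abundant AHNAK mRNA contribute and pull the ratio towards one? It would need to offer the primers a pair of inward-facing sites. AHNAK is repetitive, but each of your primers matches only one site, so that arrangement is absent. Extension on linear cDNA produces no exponentially amplifiable product, and occasional template switching during reverse transcription is unlikely to recreate your junction often enough to matter.

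You should see a tumour-to-normal ratio of about 0.25. With efficiency near 100%, the normalised Ct will be about two cycles later in tumours, giving a ΔΔCt of +2 and a log2 fold change of −2. Individual pairs will scatter, but the geometric mean of the thirty ratios should be close to one quarter.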